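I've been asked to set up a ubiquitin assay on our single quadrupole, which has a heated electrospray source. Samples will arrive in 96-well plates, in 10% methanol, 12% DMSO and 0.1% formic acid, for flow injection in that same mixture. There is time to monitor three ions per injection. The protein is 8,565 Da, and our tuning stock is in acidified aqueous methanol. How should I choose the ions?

Three ions give me a narrow view, and the convenient solution for choosing them lacks one of the samples' ingredients. An additive can redistribute signal among an analyte's peaks, and a detector parked on the old positions reports that as a loss.

For me the additive is DMSO. If it lowers the charge, ions chosen from the tuning stock will sit below the best m/z, and I'll give away sensitivity without seeing why. Guessing higher charges because DMSO concentrates in drying droplets would make that worse.

In heated electrospray, about 5–15% DMSO can reduce the charge of small proteins even when acid has unfolded them, by two or three near 15%, possibly through compaction. The evidence is narrow and labs disagree, so for ubiquitin on this instrument it is only a suspicion.

To settle it, I'll record full scans with and without 12% DMSO at the final source settings. If the suspicion holds, average charge in DMSO should be roughly 0.85–0.9 of the DMSO-free value. Either way, I'll take the three adjacent states with the greatest summed intensity in the sample solvent, and convert them using m/z = 8,565/z + 1.007. The trio must include the tallest peak, and sliding it one charge either way must not raise the sum.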